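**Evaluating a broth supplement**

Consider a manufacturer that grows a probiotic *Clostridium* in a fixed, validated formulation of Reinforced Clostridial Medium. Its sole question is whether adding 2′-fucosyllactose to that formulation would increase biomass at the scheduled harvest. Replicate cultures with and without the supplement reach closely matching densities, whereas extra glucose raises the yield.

Compare the harvest densities as usual, and omit the supplement. A second medium and a residual sugar assay are needed before declaring a strain unable to use 2′-fucosyllactose, because clostridia that look negative in this broth may consume it in yeast-Casitone, however well their glucose controls grow. A GH95 fucosidase strengthens that suspicion when it is secreted or accompanied by a fucosyllactose transporter. Here, however, only performance in the production broth matters, and that was measured directly. Report that the supplement gave no detectable yield increase under production conditions.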